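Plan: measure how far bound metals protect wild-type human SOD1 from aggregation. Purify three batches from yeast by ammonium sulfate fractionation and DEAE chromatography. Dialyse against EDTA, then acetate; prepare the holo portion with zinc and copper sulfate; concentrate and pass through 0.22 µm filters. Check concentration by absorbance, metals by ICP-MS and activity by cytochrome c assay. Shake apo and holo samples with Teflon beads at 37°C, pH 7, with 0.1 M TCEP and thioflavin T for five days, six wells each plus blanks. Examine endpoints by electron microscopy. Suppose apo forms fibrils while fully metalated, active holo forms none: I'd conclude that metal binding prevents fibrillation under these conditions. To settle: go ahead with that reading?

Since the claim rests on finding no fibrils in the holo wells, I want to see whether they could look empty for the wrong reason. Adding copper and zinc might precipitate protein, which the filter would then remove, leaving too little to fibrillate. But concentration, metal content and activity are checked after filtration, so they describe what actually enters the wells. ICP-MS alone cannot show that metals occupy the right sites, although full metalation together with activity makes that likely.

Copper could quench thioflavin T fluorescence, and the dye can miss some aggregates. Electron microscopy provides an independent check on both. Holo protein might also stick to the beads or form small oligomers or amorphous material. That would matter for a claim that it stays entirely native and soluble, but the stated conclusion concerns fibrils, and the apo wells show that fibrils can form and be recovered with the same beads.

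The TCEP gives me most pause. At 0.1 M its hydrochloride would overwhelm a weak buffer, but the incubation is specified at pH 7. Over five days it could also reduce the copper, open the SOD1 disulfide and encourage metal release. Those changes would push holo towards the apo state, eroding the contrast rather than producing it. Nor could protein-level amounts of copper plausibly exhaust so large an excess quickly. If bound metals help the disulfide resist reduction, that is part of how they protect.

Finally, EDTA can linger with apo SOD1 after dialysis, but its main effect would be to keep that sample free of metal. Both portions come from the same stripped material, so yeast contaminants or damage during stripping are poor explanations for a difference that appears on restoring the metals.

That argument covers the shared steps, but what about the one step the portions do not share? Reconstitution puts a redox-active copper salt with a protein carrying free cysteines, with no stated exclusion of air. Those thiols could be oxidised beyond what TCEP can reverse while the metal sites fill and the enzyme works normally. The samples would then differ covalently, and none of the planned measurements would show it.

Chemistry suggests that possibility but does not predict its effect on fibrils. That part comes only from a small amount of experimental data on reconstituted SOD1, which can lose its reactive cysteines and resist aggregation entirely, even under reducing agitation that aggregates protein metalated in cells. The cause is not settled, because the reconstituted form also tends to hold more copper. Still, it means that empty holo wells cannot by themselves separate binding from modification.

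I would withhold the conclusion and make two additions. Carry an unstripped portion of each yeast batch through the same ICP-MS and shaking assays, and compare its free thiols with those of apo and holo by labelling with 3 mM maleimide-PEG in 1% SDS and running a gel. If reconstitution has cost thiols, judge protection from unstripped versus apo protein and report its actual metal occupancy.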